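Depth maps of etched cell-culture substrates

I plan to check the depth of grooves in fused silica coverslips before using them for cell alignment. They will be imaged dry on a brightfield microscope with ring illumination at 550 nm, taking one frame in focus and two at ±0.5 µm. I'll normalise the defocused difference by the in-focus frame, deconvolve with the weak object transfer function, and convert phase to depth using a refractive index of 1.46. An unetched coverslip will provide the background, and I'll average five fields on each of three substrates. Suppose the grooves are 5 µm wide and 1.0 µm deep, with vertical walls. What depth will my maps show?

Let's start with what this reconstruction was built for: thin cells in medium, where the index contrast is a few hundredths and thickness changes gradually. It relies on the phase being small, or at least varying gently, so that contrast is proportional to phase. We have silica against air, a contrast of 0.46, with abrupt edges. Our step is 2π × 0.46 × 1.0/0.55, or about 5.3 radians, so we have neither property.

Could that just mean a modest underestimate? We need to ask what the light actually carries. On a gentle slope we could follow the phase continuously, but a vertical wall gives us no intermediate heights, and the field records the step only modulo 2π. A groove that advances the wave by 5.3 radians looks like a feature that delays it by about 1.0 radian. Converting that back gives a ridge roughly 0.20 µm tall. The linear model responds roughly to the sine of the step, bringing us nearer 0.16 µm.

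We should also allow for the ring's oblique illumination, which increases the path difference. At an illumination NA of 0.5, it is roughly 0.51 µm, closer still to a full wavelength, and the apparent ridge falls below 0.1 µm. Near NA 0.65 the step almost vanishes, leaving mainly scattering from the walls. Background subtraction and averaging cannot recover the missing cycle.

So we should expect the maps to show shallow ridges, roughly 0.1 to 0.2 µm high at modest NA, with edge artefacts, instead of 1.0 µm grooves. To get the real depth, we can use a stylus profilometer with a fine tip, AFM or white-light interferometry. To keep this microscope, we can fill the grooves with a liquid of known index near 1.43, reducing the step to about 0.35 radians, and convert using that index difference.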